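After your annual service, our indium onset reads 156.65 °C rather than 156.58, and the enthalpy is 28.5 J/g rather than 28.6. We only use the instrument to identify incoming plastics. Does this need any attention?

No, those readings are fine, and you can carry on using the instrument as it is. The onset has moved by 0.07 °C and the enthalpy by about 0.35%, both within normal variation for an indium check. The accepted values are about 156.6 °C and 28.6 J/g, and typical limits for routine work are ±0.3 to 0.5 °C and ±2%.

Identifying plastics relies on differences of several degrees or more, and a polymer's melting peak can move by a degree or two with sample mass and thermal history alone. Your existing reference curves and acceptance ranges therefore remain valid.

Record the result as your post-service check and keep running indium at your usual interval, or about monthly if you don't have one, with the same pan type, purge gas and heating rate as your samples. If a result ever falls outside your limits, repeat it with fresh indium lying flat in a new pan, and recalibrate only if that also fails.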